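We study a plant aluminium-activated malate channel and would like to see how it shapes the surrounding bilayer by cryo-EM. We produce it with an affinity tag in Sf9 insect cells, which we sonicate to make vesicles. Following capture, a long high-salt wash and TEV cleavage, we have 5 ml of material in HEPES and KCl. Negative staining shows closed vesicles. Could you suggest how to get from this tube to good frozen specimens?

The choice likely to matter most comes before blotting: clean up the vesicles by gel filtration. Material taken straight from affinity resin can have disappointing contrast in ice, probably from residual protein and fine debris. Ultrafiltration alone holds much of that back with your vesicles.

At 4 °C, concentrate to 0.5 ml with a 100 kDa regenerated-cellulose device, then centrifuge at 10,000g for 2 minutes. Load a Superose 6 Increase 10/300 equilibrated in your present buffer. Your sample is the void peak, expected at about 8.5–9 ml. The column will not sort those vesicles, but it delays smaller components, and both visibility and distribution can benefit greatly.

Bring the pool to roughly 30 µl and vitrify without delay, using 2.5 µl per glow-discharged grid. Screen blots of 2–5 seconds, with and without continuous carbon.

Experience with this step is limited, so verify it for your insect membranes. Freeze a little starting eluate at the same vesicle concentration, and compare micrographs and class averages from similar ice. Examine later fractions if the yield seems poor.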